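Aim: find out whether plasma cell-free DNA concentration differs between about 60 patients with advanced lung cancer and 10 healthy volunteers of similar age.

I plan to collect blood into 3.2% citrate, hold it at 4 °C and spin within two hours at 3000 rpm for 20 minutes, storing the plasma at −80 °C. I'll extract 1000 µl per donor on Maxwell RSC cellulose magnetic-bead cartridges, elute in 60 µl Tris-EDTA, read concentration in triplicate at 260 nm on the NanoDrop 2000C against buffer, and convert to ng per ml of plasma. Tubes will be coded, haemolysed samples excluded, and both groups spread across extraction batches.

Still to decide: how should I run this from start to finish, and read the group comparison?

The amount of DNA reaching the instrument sets what can be measured. Healthy plasma holds roughly 2–15 ng of cell-free DNA per ml, and advanced lung cancer plasma often holds roughly 10–100 ng, occasionally much more. Even with complete recovery from 1 ml into 60 µl, that gives about 0.03–0.25 ng/µl for volunteers and 0.2–1.7 ng/µl for most patients. The NanoDrop's lower limit is about 2 ng/µl, so most eluates would fall below it.

Absorbance at 260 nm also responds to RNA, residual extraction reagents and scattering from bead carryover. A background equivalent to just 1 ng/µl converts to 60 ng per ml of plasma, as large as the likely group difference, and backgrounds of several ng/µl are plausible. A buffer blank does not remove material introduced during extraction, and triplicates simply measure it again.

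Leukocyte lysis could add genomic DNA, but two hours in the cold should release little. Cells carried over after a single spin matter more, since a thousand contribute about 6 ng, and a second spin readily removes them.

As planned, both groups would probably show inflated, overlapping values, and a null result would say little about their DNA. Keep the collection, coding and batching, spin at about 1,600 g, and respin the plasma at about 16,000 g for 10 minutes before freezing. Extract 1 ml with chemistry intended for short cell-free fragments, including a process blank and recovery control in each batch. Replace absorbance with short-amplicon qPCR or digital PCR. High-sensitivity double-stranded DNA fluorometry using 10–20 µl of eluate is an alternative, although the lowest samples will approach its limit. Multiply ng/µl by 60 to obtain ng per ml of citrated plasma, and compare log concentrations as a geometric mean ratio. Patients will then probably read severalfold higher, with some overlap.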